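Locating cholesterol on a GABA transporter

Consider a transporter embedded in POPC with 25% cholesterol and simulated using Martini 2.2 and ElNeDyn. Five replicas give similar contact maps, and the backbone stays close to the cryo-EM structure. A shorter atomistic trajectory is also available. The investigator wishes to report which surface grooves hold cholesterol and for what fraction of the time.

An occupancy describes the groove as it was simulated, so first establish that the groove kept its shape. ElNeDyn connects backbone beads only. A side chain that belongs against the core can rotate into the bilayer and considerably change cholesterol binding. Backbone RMSD will not register this, and all five replicas may share the fault.

Begin by listing the bulky residues, particularly aromatics, in and beside each groove, including sites known from homologues. Map the atomistic structure to beads and define x for each residue as the distance from its outermost bead to a core backbone bead. Follow x through the existing runs, or through a pilot of a few microseconds in a new project. Flag residues that leave the reference orientation and remain exposed to lipid.

Next, judge each flip. Consistent inward packing in experimental structures and atomistic simulations marks it as artificial, whereas a homology model alone is weaker support. Leave stable residues and atomistically mobile ones alone.

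For finished runs, calculate occupancy separately in native and flipped frames. Rerun if an artificial flip changes it, or if native frames are too few to tell.

Apply V = ½k(x − x₀)² to the affected residues, taking x₀ from the reference. An internal distance lets the protein continue to tilt and diffuse. Start with k ≈ RT/σ², where σ is the atomistic standard deviation of x. At 310 K, σ = 0.05 nm gives about 1000 kJ/mol/nm². Adjust k only to reproduce the orientation. Restart from the correct geometry and retain the restraint through equilibration and all of production, treating equivalent residues consistently in any proteins you compare.

Finally, verify that x matches the reference, report occupancies with and without the restraint, and check that distant sites barely change. This procedure has not been benchmarked, and how often it is needed is unknown. An intact groove with low occupancy may simply bind weakly.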